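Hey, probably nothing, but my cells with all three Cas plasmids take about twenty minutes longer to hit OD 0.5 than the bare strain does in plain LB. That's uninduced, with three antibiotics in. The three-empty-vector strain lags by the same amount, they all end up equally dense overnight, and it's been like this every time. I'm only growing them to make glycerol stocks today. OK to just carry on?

Yes, carry on. A twenty-minute lag is normal for cells maintaining three plasmids under three antibiotics, and the matching lag in your empty-vector strain shows that the Cas genes aren't adding a noticeable burden.

Keep them uninduced with all three antibiotics, mix the culture 1:1 with sterile 50% glycerol, and freeze at −80 °C. Stock the empty-vector strain today too, so you have a matched control ready.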